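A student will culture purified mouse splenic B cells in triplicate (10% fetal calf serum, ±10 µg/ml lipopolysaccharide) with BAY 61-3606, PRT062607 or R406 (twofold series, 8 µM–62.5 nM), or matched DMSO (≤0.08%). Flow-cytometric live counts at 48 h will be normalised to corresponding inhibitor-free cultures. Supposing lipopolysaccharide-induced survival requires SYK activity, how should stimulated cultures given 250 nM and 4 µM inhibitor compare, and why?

Stimulated cultures given 4 µM inhibitor should contain far fewer live cells than those given 250 nM, with most or all of the benefit of lipopolysaccharide lost. At 250 nM, counts should be closer to the DMSO control, although the size of any reduction will vary among compounds.

These drugs inhibit purified SYK at nanomolar concentrations, but serum binding and competition with cellular ATP raise the amount needed in culture. Inhibition is therefore likely to be partial at 250 nM and extensive at a 16-fold higher dose. Reduced proliferation may also contribute to the lower counts by 48 h.

General toxicity could lower counts at 4 µM too, but it would also appear in the cultures without lipopolysaccharide, which receive the same doses and are normalised to their own controls. The design thus already separates the two explanations. A steeper proportional fall in stimulated cultures, shared by three chemically distinct inhibitors, is the pattern expected if lipopolysaccharide-induced survival requires SYK.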